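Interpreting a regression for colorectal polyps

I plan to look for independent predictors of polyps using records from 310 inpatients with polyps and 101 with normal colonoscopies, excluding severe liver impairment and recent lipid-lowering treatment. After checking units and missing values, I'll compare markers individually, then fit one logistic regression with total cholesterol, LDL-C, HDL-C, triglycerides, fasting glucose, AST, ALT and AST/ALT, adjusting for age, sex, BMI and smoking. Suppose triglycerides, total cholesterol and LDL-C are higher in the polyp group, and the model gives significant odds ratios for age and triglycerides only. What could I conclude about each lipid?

The difficulty is that your four lipids are almost an equation. Total cholesterol is approximately LDL-C plus HDL-C plus triglycerides divided by 2.2, in mmol/L. If your laboratory calculates LDL-C this way, the dependence is exact apart from rounding. Even with direct measurement, total cholesterol and LDL-C typically correlate at roughly 0.9, which alone more than doubles their standard errors. With only 101 controls, that could easily hide a real association. Each coefficient asks what happens when one lipid changes while the other three stay fixed, and your data contain very little such variation.

This also affects triglycerides. Fixing total cholesterol, LDL-C and HDL-C fixes the cholesterol in triglyceride-rich particles, so the triglyceride odds ratio no longer has its usual meaning. AST, ALT and their ratio overlap too, although that mainly obscures their own effects.

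You could therefore conclude that triglycerides, total cholesterol and LDL-C are higher before adjustment, with triglycerides a provisional independent predictor. You could not conclude that total cholesterol or LDL-C lacks an independent association, or that triglycerides matter more. HDL-C is also unresolved. Check how LDL-C was obtained and inspect variance inflation factors, then refit with LDL-C, HDL-C and triglycerides, dropping total cholesterol and using either the enzymes or their ratio. Substitute total cholesterol for LDL-C in a separate model. If triglycerides hold up, report an independent association in these inpatients, and judge the other lipids by their new confidence intervals.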